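Falling weight tells a researcher when to restore a protective drug to mice with an inherited liver defect. In rats with the same defect, that signal often comes too late, probably because they decline faster. A rule can silently assume the pace of the group it came from.

**Exercise**

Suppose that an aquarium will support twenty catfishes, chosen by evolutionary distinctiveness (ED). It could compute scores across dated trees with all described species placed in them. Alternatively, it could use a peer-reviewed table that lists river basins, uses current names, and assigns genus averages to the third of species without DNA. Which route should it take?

**Solution**

The table extends one group's values to another, which misleads if their histories differ. Sequenced catfishes set the expectation, as mice do, and unsequenced ones inherit it, as rats do. Among tetrapods omitted at random, genus averages overshoot by around 40%, while some other methods undershoot. Undeserved places are therefore a reasonable suspicion, but only that, since these are fishes and laboratories' results conflict.

Take the first route, which avoids equating imputed scores with tree-derived ones. Hold the molecular topology fixed, restrict missing species to their genera, sample complete trees, and rank by median fair-proportion ED. Test the suspicion with median log(old/new), which should be positive for imputed species and near zero for the rest if it is right.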